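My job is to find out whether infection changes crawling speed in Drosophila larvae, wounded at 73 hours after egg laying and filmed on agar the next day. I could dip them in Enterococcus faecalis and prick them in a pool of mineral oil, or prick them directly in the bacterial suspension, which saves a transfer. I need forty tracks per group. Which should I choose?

Either way, I'm piercing a body with positive internal pressure and asking it to work normally afterward. Pressure can drive soft parts through a breach, so convenience matters less than whether the animal stays whole.

Here the two routes differ. Gut and fat body regularly escape from larvae punctured in PBS, and a watery suspension should carry the same risk. I'd lose tracks, and might take the slowness of maimed survivors for sickness behavior. Under oil the organs stay put, according to bench experience for which there's no tested explanation.

I'll take the oil route, since bacteria applied beforehand still infect. Rinsed larvae get a brief dip at an OD600 of 10 in PBS, go into 50 µL of oil on stacked parafilm, and are punctured laterally in abdominal segment 7 or 8. Sterile-wounded and unwounded controls go straight into clean oil. Every group then stays in oil on ice for ten minutes, which probably quiets contractions while wounds begin to seal, before I return the intact larvae to food.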